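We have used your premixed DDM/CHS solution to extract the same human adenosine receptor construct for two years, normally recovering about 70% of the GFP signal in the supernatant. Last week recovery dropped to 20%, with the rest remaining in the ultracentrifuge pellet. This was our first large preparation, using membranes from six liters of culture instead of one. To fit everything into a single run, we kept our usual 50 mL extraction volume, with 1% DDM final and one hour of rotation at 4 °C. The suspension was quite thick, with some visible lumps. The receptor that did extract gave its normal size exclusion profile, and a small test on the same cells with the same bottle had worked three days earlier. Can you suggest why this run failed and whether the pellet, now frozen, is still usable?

Most likely there was too little detergent for the amount of membrane. Six times the material in the same volume cut your detergent-to-membrane ratio sixfold, and the lumps would have further limited access. Your successful small test argues against a faulty bottle.

The pellet is probably usable, especially if frozen promptly at −80 °C, although detergent exposure and freezing may have damaged some receptor. Test a portion first:

- Thaw it on ice and Dounce until smooth in detergent-free buffer with protease inhibitors and your usual ligand.
- Extract in 1% DDM/CHS for one to two hours at 4 °C, at dilutions equivalent to 150 and 300 mL for the whole pellet.
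- Ultracentrifuge, then check GFP recovery and fluorescence SEC. Check ligand binding if possible, since GFP can stay fluorescent after the receptor unfolds.

If the peak is normal, scale up the better condition. Poor recovery or mostly void signal at both dilutions points to aggregation, and you should start with fresh membranes.

For future six-liter preparations, homogenize before adding detergent and use about 300 mL, typically 5 to 10 mg/mL total membrane protein, even if that takes several spins. If rotor space is tight, try 150 mL with 2% DDM and proportional CHS, after confirming those conditions at small scale.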